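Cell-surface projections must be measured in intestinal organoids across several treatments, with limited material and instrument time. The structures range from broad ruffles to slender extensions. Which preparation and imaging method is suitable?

I'd fix the organoids intact, stain with fluorescent phalloidin and use confocal microscopy, ideally spinning disk or Airyscan. This captures both ruffles and slender extensions with little material.

- Grow organoids in thin matrix layers in glass-bottom multiwell plates, so all treatments can be processed together without transfers.
- Fix in warm 4% formaldehyde with 0.1% glutaraldehyde for 20 to 30 minutes. Glutaraldehyde preserves fine projections and stops the Matrigel dissolving. Avoid cold recovery steps and methanol.
- Quench with fresh 0.1% sodium borohydride, permeabilise in 0.2% Triton for 30 minutes, and stain overnight with phalloidin and DAPI.
- Use a 60x water or silicone objective, roughly 100 nm pixels and 0.3 µm steps, imaging the side nearest the coverslip.

Measure ruffle area and extension length and density, blinded, in about ten organoids per treatment from each of three independent cultures. Pilot one control well first to check preservation.

Apical projections normally face the lumen, so consider apical-out organoids or monolayers if those are your target. Individual brush-border microvilli are too tightly packed for confocal imaging, so use scanning EM on an exposed surface for density, or transmission EM for length. If dynamics matter, or fixation loses the finest extensions, image a mosaic membrane reporter live.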